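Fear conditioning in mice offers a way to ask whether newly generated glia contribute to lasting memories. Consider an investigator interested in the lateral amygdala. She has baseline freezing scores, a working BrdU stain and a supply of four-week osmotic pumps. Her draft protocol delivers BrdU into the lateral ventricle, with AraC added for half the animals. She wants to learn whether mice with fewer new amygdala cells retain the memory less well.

The delivery route must match the place where progenitors divide. In rats, ventricular BrdU and AraC act chiefly beside the ventricles and seem to leave lateral tissue unlabeled and unsuppressed. That evidence is preliminary, and mice need their own test. Until then, assume the pump misses the lateral amygdala, so that the draft protocol could give a negative answer even if new cells were essential.

Supply BrdU to all mice by daily intraperitoneal injection during treatment, at the lowest dose that labels reliably and preserves growth. Injections catch only some divisions and therefore give relative counts. Reserve the pump for AraC or vehicle.

Suppression then requires separate proof. In a preliminary cohort, calculate 1 − (mean AraC count ÷ mean vehicle count) for the lateral amygdala and for a periventricular positive control. A reduction at both sites justifies the memory experiment. A reduction at neither calls for checking the pump and dose. A reduction confined to the control suggests that active drug is missing the amygdala's progenitors, and calls for a different target or a separately validated local infusion.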